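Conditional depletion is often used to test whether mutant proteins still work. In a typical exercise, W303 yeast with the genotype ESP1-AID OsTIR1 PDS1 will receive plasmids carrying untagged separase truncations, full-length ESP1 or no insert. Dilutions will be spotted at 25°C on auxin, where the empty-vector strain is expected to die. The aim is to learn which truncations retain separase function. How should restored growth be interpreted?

Restored growth means that the truncation supplies separase function. Rescue can mislead when the degron is on securin, because W303 cells depleted of Pds1 at 25°C have excess separase activity, and a weaker allele may then improve growth. Here the tag is on separase itself and securin is intact, so the cells lack the very protein that the plasmid provides. This is ordinary complementation. Compare each truncation with the full-length and empty-vector controls, and score those that support growth on auxin as functional.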